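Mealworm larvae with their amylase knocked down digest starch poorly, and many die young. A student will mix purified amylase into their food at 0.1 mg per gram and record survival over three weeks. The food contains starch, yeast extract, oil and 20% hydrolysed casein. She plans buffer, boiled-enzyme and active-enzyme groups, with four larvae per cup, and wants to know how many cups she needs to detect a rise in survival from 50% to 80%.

Survival in each group arises from what the diet supplies, plus any food value of the supplement, plus any benefit of catalysis. Boiling removes only the last term. The middle term matters when animals cannot reach their dietary protein, as when it is locked behind plant cell walls. Even a trace of boiled enzyme can then partly rescue them.

Here each gram of food already holds 200 mg of hydrolysed casein, which needs no amylase to be absorbed. The enzyme adds one part in two thousand to that accessible supply. The middle term is negligible, so boiled enzyme should behave like buffer and her three groups suffice.

A survival proportion p among n independent larvae has variance p(1−p)/n. For 80% power at two-sided α = 0.05, the difference between groups must span 2.8 standard errors. Squaring and rearranging gives n ≈ 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)², or 36 larvae. An assumed within-cup correlation of 0.1 multiplies this by 1 + 3 × 0.1, giving twelve cups per group. She should confirm that boiling abolishes activity and proceed.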